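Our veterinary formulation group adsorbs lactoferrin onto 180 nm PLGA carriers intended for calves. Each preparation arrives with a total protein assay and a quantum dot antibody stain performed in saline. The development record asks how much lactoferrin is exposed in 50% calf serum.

Quoting the saline stain could greatly exaggerate exposure. On silica and polystyrene, 50% serum leaves roughly 5–20% of the signal, even after target depletion. PLGA may differ, so test it.

1. Concentrate carriers until cytometer scatter clears background, and hold that concentration, because detection requires many per event.
2. Compare saturating stains, unwashed, in saline and verified lactoferrin-depleted serum to measure the drop.
3. Stain serum-exposed, washed carriers in saline to check coating retention.
4. Read prestained, washed carriers in serum to check optics. If both checks match saline, serum is obstructing binding.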